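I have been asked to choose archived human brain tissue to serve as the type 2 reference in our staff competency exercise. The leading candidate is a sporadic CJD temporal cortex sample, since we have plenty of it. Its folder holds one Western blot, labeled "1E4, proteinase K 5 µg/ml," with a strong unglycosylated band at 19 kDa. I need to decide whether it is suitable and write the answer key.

My first instinct is to accept it on band size. But with 1E4, such light digestion can make type 1 look 2 kDa smaller, and protease-sensitive abnormal PrP can also give 19 kDa. This tissue is still untyped.

I will digest aliquots across 0–100 µg/ml and read only where established type 1 gives 21 kDa, type 2 gives 19 kDa and non-CJD brain is blank, probably from 50 µg/ml upward. Evidence for the shift is sparse, so those controls are my check. The candidate qualifies only if 19 kDa alone survives there and 3F4 agrees.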